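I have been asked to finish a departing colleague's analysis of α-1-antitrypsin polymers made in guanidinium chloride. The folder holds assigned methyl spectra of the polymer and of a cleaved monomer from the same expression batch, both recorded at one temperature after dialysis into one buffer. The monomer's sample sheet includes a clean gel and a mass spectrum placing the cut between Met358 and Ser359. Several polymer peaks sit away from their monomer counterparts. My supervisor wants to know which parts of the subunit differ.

Before I interpret anything, I need to know whether the reference could have produced these differences. That happens when the monomer is made with Glu-C, which cuts at P5–P4. The inserted strand then lacks four residues, and methyls around the bottom of sheet A move by as much as 0.3 ppm or so. In that event I would make a fresh reference with chymotrypsin and put up with losing much of it as covalent complex.

The sample sheet settles this. Residues 358 and 359 are P1 and P1′, so this monomer already has the whole strand. Another digest would use up protein for no gain, and I can work with the spectra I have.

I will pair the peaks, starting with those within 0.05 ppm in ¹H and accepting larger moves only where they are structurally sensible. Then I will compute Δδ = √[ΔδH² + (ΔδC/4)²] and colour the structure accordingly. I can report the shifts as real differences from the inserted monomer, which is plausible for denaturant-induced material. They will tell me about the linkage only indirectly.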